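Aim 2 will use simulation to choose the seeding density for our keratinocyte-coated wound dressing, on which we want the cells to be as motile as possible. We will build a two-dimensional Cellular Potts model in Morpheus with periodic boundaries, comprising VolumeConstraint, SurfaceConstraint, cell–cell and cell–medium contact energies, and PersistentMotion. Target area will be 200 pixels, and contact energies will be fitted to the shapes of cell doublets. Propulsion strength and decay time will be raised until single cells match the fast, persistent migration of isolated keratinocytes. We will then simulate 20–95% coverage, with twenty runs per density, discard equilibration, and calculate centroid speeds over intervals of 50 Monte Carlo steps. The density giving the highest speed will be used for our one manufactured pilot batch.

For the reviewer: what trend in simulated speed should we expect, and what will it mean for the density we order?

Intact cells in this model should generally slow as coverage rises, because neighbors obstruct them, although persistent cells may align into streams that soften the decline. Nothing in the listed terms lets a neighbor stimulate propulsion through secreted factors or matrix deposition. A maximum at 20% would thus largely restate the model's assumptions.

The simulated curve may nevertheless flatten or rise at high coverage for a less useful reason. A centroid is the mean position of all pixels bearing a cell's identity, whether or not they remain joined, and the model has no ConnectivityConstraint. Propulsion is to be raised until cells are fast and persistent, which risks making it strong enough to tear them apart when they press against neighbors. Fragmented cells can then pass through one another, and their centroids can keep moving or jump as pieces grow and vanish. This would be scored as motility just where intact cells should be jamming.

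VolumeConstraint does not prevent this, since it controls only the total pixel count. SurfaceConstraint penalizes the added perimeter, but strong propulsion can outweigh that penalty. Doublet shapes and isolated tracks do not test crowded conditions. Twenty runs and discarded equilibration deal adequately with noise and initial placement, but would leave a systematic artifact untouched. I cannot say whether fragmentation will occur without the fitted parameters, though I would suspect it first if speed rose with density.

Enforcing connectivity would remove that artifact, and I would then expect, with reasonable confidence, the highest speed at or near the lowest coverage. It would still not establish the best density for the dressing, because no measurement of how real keratinocytes respond to crowding enters the calibration.

I do not support ordering the only pilot batch from the simulated maximum. The applicants should add ConnectivityConstraint and refit before running the sweep, then track real keratinocytes on small pieces of the dressing at low, intermediate and high coverage. The order should follow those measured speeds, with the model used to interpolate only if it reproduces them.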